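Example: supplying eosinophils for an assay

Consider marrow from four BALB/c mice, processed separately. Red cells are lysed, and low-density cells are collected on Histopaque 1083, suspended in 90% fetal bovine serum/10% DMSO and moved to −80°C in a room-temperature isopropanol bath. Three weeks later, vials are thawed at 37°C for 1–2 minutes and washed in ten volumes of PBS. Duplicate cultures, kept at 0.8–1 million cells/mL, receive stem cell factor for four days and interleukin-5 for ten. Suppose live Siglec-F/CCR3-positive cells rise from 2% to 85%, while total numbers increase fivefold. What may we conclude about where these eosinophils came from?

I'll follow a million starting cells. The gradient has already left many dense, mature granulocytes behind while retaining progenitors, and freezing tends to remove more granulocytes. At 2%, I begin with 20,000 eosinophils and end with 85% of five million, or 4.25 million, about a 210-fold increase.

Could freezing in DMSO, thawing and washing have lost or damaged the progenitors? Some, certainly, but the isopropanol bath gives suitably slow cooling, and three weeks at −80°C is short. Any loss would reduce the yield, and evidently enough survived.

Could I just be seeing the original eosinophils persist while other cells die? Survival can raise their percentage but not their number. They would need nearly eight doublings, and mature eosinophils don't divide. Immature cells within that 2% might divide a few times, which would still supply only a small share.

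I conclude that nearly all these eosinophils arose in culture, by proliferation and differentiation of precursors in the low-density marrow fraction that survived freezing. Carried-over eosinophils account for about 0.5% of the harvest at most, although the counts don't tell me which precursor stage contributed most.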